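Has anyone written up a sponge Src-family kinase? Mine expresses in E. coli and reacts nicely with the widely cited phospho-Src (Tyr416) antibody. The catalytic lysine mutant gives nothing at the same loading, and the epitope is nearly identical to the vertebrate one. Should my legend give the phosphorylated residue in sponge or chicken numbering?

Use neither yet, and write "tyrosine autophosphorylation." Your lysine mutant loses all autophosphorylation sites at once, so it cannot locate the signal. Similarity and citations cannot either: phospho-HIPK2 (Tyr361) antibody, used for DYRK1A Tyr321, still binds bacterial DYRK1A lacking that tyrosine.

Mutate your target tyrosine to phenylalanine and blot all three proteins, identically expressed and equally loaded. Name the residue only if this mutant loses the band yet retains other phosphorylation, checked with a general phosphotyrosine antibody. Otherwise, you need a better antibody or tandem mass spectrometry.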